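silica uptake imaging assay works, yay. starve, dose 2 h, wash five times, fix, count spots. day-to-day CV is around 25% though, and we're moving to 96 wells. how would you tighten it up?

I'd standardise dosing and cell state first. Sonicate the stock identically, dilute just before use, and fix the serum lot, seeding density, passage range and starvation time. Normalise to six reference wells on every plate, and include particle-free blanks.

For 96 wells, keep the concentration and liquid depth unchanged to preserve the delivered dose. Fill the perimeter with PBS and rest freshly seeded plates for 20 minutes at room temperature. Wash gently with a multichannel, leaving a constant residual volume.

Automate imaging of about nine fields in triplicate wells, recording intensity per cell too, since spots merge. If you dose serum-free, check the images for uncountable clumps on cells, which silica can form despite normal DLS. If you see them, try dosing in 10% serum, though uptake may fall.

Run a uniform plate on three days first. Scatter within plates points to handling, while shifts between days point to cells, dosing or illumination. Around 15% is a reasonable target.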